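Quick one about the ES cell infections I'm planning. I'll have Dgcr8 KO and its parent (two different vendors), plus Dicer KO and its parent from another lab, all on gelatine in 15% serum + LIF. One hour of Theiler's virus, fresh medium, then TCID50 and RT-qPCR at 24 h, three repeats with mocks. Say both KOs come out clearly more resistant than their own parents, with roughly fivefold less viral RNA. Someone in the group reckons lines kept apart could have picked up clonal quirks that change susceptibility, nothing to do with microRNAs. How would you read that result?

Lines kept apart do drift, and with only the Dgcr8 pair, bought from two vendors, I'd take that suggestion seriously. Repeating the infection wouldn't help, because a clonal quirk would repeat too. But you also have a knockout of a different gene, made independently and compared with its own parent. For drift to explain the result, both knockouts would need to have picked up unrelated changes that push susceptibility in the same direction and by about the same amount. That's possible, but much less likely than the thing they're known to share, which is loss of canonical microRNAs.

The pairing also helps with interpretation, since Dgcr8 and Dicer each have other jobs, and microRNA production is their main overlap. Lower titres alongside roughly fivefold less viral RNA would show that the difference extends to infectious virus.

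I'd read it as good evidence that losing microRNAs makes these ES cells more resistant to Theiler's virus, and move on to which microRNAs and targets are responsible.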